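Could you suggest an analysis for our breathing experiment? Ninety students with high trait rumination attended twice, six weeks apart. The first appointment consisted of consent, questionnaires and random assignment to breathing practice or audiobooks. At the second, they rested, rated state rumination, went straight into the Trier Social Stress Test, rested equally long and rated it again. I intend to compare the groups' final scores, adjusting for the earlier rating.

Scores like these arise when people keep dwelling on having been judged. When they undergo the stressor again, reliable increases over an early baseline can nearly vanish despite a racing heart. Your students attended twice but faced the panel only once, directly after their baseline, so neither repetition nor an intervening decline is a concern.

Go ahead and regress final rumination on group and pre-stress rumination. Report the adjusted group difference with its confidence interval, alongside each group's raw means before and after stress.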